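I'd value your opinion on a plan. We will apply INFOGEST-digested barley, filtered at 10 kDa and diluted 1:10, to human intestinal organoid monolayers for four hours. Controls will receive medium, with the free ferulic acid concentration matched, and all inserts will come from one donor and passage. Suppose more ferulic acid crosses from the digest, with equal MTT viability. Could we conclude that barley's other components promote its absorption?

Donor variation would be most people's first objection, but your single donor and passage remove it from this comparison.

I would look instead at the long exposure, borne by only one group, with no evidence that the cells keep working throughout. Wherever a treatment wears down the system used to measure it, deterioration can be taken for a result. Cerebellar interneurons given a calcium-indicator vector can degenerate, for unknown reasons, before the customary imaging date, and looking suitably bright is no assurance of health.

For you, the digest is the exposure and MTT is the doubtful assurance. If digestive fluids open the barrier, more ferulic acid will cross, and barley will get undeserved credit. So you could not yet draw that conclusion.

On Caco-2 cells, 10 kDa filtrate can sharply reduce electrical resistance at 1:10 despite enzyme removal and normal MTT. A 3 kDa filtrate is generally tolerated at 1:10, and at 1:5 only with certain foods. Even there the evidence across laboratories is mixed, so treat it as a suspicion in organoids.

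To settle it, compare both filtrates of digested water with medium, reading resistance before and after four hours. Then use barley and water digests, starting at 3 kDa and 1:10 with ferulic acid matched, and compare transport only where resistance and viability stay at least 80% of control.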